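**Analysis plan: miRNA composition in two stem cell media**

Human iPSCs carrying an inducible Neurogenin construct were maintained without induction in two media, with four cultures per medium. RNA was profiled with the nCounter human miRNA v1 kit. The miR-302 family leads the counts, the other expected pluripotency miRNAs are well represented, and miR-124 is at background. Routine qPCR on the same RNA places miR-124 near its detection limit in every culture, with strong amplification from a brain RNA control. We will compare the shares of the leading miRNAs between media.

Shares will be computed from the panel counts as measured. The reading that could have changed this decision is the low miR-124 count. There is limited evidence that the v1 kit can fail to register this miRNA even in induced neurons where qPCR indicates that it dominates. In that circumstance, we would estimate its counts from its qPCR ratio to miRNAs quantified on both platforms and rebuild every share.

Our cultures are uninduced, and a working qPCR assay already shows that miR-124 is scarce in these very samples. Leaving out a share f inflates the remainder by 1/(1 − f), which is negligible when f is close to zero. The miRNAs expected in pluripotent cells are all detected, so neither substitution nor further assays are needed.

We will normalize to the positive controls, exclude species at background, and divide each miRNA's count by its culture's total miRNA count. For each leading miRNA, we will report its share in every culture and the mean difference between media with a confidence interval.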